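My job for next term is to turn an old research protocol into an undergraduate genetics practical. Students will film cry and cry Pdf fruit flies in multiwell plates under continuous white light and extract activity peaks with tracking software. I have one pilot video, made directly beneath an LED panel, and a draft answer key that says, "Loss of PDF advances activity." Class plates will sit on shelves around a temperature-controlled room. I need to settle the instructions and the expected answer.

Those shelves won't be equally bright, and that could reverse the answer. Double mutants can peak several hours before cry flies in strong light and several hours after them in weak light. The controls stay nearly fixed, so a student on a dim shelf could do everything correctly and contradict my key.

I'll make brightness part of the exercise. We need stations near 30, 300 and 1,000 lux, metered at the wells, each with about 30 flies of each genotype. Lamp type, temperature and entrainment must match.

Students will fit a cosine to each fly's second day, before the mutant rhythms fade, and use the nine-day recording for rhythmicity and period. For each station, they'll calculate circular mean peaks, take mutant minus control, and apply ((difference + 12) mod 24) − 12. We'll bootstrap flies to compare stations and add an intermediate station if neighbors differ by nearly twelve hours.

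I'll run this twice myself, because exact times vary among stocks and runs. The key will accept a general "advance" only if every station supports it.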